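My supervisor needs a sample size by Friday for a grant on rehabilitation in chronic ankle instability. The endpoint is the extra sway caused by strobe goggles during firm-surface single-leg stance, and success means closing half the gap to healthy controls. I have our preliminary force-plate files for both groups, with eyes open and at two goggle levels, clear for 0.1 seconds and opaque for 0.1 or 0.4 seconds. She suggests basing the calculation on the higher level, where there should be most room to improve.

The sample size hangs on which level actually separates the groups. Halving the target difference quadruples recruitment, so I need to settle that before calculating power.

I start with the timings. Occlusion is opaque / (clear + opaque), and frequency is 1 / (clear + opaque). Our levels are 50% at 5 Hz and 80% at 2 Hz. The higher one hides more but flickers less often, so I will treat them as two categories.

I expect controls to sway roughly half again as fast at either level. Patients may sway as much or more at 5 Hz, which could leave almost no gap to close at the suggested level. Support for that reversal is slim, so our files must be checked.

Before opening them, I will fix mediolateral velocity as the outcome. Then I will compute 100 × (condition − baseline) / baseline per person and test group by level, two-sided. Pooling first could dilute the gap.

I also need raw velocities, failed attempts and running order for each group before calling either level harder. Retries add practice and fatigue, and if 5 Hz always came first, learning could mimic a reversal. The grant will specify counterbalancing.

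If the ranking stays unclear, I will budget for a pilot with several levels, eyes open and eyes closed. Any claim about mechanism would require independent control of frequency and occlusion, or dimming without flicker. If we add foam, each surface gets every level.

Then comes the number. For 80% power at a two-sided 5% threshold, each arm needs about 16 × (SD / difference)², where SD is the patients' standard deviation on the endpoint and the difference is half the gap. I will calculate this for both levels, provisionally favor 5 Hz, and allow for a smaller gap than we observe, because picking the better-looking level exaggerates it.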